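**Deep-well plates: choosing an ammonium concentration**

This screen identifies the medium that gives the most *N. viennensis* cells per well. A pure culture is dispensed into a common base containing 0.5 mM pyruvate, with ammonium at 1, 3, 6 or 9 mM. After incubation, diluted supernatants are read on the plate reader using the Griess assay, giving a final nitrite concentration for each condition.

Wells are usually ranked by nitrite, but richer wells can exhaust their pyruvate and stop growing while still producing it.

1. Bring pyruvate to at least half of each ammonium concentration: 0.5, 1.5, 3 and 4.5 mM. It is spent removing peroxide, so more oxidation requires more pyruvate.
2. Count cells at two late time points. Unchanged counts with increasing nitrite reveal growth arrest that the plate reader misses.
3. Rank conditions by those counts. The ratio rests on limited evidence and cannot guarantee that nitrite reflects biomass.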